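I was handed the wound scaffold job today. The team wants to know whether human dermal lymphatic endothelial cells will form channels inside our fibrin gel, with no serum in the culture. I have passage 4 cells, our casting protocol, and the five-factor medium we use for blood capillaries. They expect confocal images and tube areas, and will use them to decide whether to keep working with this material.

I could wrongly condemn the fibrin if I simply reuse that medium. On the factors alone, these cells tend to make cords that appear to unravel. What matters most is supplying forskolin, IBMX, SB239063 and tubacin from the first feed, which promotes tubes in fibrin as well as collagen.

First, I will prepare the feed so that it is waiting. The base is Medium 199 with insulin-containing Reduced Serum Supplement II, FGF-2 at 50 ng/mL, and SCF, IL-3 and SDF-1α at 40 ng/mL apiece. Into that go 10 µM forskolin and 100 µM IBMX for cyclic AMP, 10 µM SB239063 against p38, and 10 µM tubacin against HDAC6. I can do without VEGF-C and phorbol ester.

Second, I will cast single cells at 2 million/mL in our fibrin. I also want reference gels of 2.5 mg/mL collagen I, polymerized for 30 minutes. If those succeed while the fibrin fails, I have grounds to question our material.

Third, I will feed the moment the gels are set, keeping some of each material on factors only. Imaging starts at seeding, because a final picture cannot tell me whether a network collapsed or never existed.

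Fourth, at 48 hours each gel gets a fresh portion of its own medium. With the drugs, I should see vacuoles, widening lumens and branches between then and the next day.

Finally, I will fix at 72 hours, label CD31 and measure tube area at coordinates picked in advance. A cord can pass for a tube from above, so I need confocal cross-sections before calling anything a channel.

I should promise little beyond that. The approach comes from one lab and has no numerical effect size. Longer survival and other lymphatic sources would need their own tests. If the team wants fewer additives, I will first omit each drug in turn.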